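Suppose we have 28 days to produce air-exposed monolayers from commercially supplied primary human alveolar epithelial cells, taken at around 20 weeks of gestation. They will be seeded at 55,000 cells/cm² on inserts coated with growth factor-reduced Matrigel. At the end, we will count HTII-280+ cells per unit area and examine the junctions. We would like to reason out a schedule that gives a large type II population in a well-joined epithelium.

The final count comes from two processes that run on different clocks. Cells cover the membrane in about three days, whereas HTII-280+ cells accumulate afterward. Coverage therefore cannot tell us that the second process has finished.

Let L be the day we remove the apical medium. The time spent confluent and submerged is then roughly L − 3 days. Submersion produces more type II cells than air exposure does, and the customary choice of L = 3 reduces that interval to zero, which probably lowers the final count.

Under medium, the positive fraction reaches about a tenth during days 7–14, tops out near day 14 and then shrinks. Hence 7 ≤ L ≤ 14.

These timings apply in alveolar epithelial cell medium supplemented throughout with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Omitting the supplements gives spindle-shaped submerged cells within about five days.

Finally, the population outlasts a lift at L = 14, and over the next 7–14 days junctions appear better developed and cellular phosphatidylcholine rises, perhaps partly through time alone. We therefore divide our 28 days into 14 submerged and 14 in air.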